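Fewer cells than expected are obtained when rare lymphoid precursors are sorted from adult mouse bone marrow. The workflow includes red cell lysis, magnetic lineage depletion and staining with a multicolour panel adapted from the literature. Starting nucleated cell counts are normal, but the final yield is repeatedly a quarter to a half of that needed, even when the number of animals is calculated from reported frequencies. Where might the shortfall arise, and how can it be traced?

The likeliest cause is cumulative handling loss, which calculations from published frequencies ignore. To trace it, stain aliquots with counting beads before and after each step, and calculate the precursors remaining.

1. A drop after depletion suggests overloading or unwanted capture. Stain the retained fraction, titrate the cocktail and omit markers the precursors express.
2. A drop after lysis or washing indicates damage or lost pellets. Skip lysis when depleting with Ter119, and minimise spins.
3. Low numbers throughout suggest restrictive gating or an inapplicable published frequency. Check its denominator, put CD127 on a bright fluorochrome and use fluorescence-minus-one controls.
4. A drop after sorting suggests aborts or poor collection. Check drop delay, slow down and use serum-coated tubes.

If recovery is reasonable, add hips and spine, and budget animals from measured yield.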